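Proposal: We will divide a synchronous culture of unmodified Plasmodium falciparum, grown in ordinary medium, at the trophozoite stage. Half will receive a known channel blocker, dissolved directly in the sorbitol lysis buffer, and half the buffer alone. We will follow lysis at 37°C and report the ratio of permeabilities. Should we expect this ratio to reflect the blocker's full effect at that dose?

Review: One culture split in two, with one half declared normal, is a design I always question. If preparing the reference already pushes it the way the treatment does, the difference shrinks. In haemolysis assays, for instance, plain buffer can burst red cells that added protein would probably shield, so subtracting it hides activity.

The equivalent here would be a TetR-DOZI knockdown line, which can transport poorly even on anhydrotetracycline, probably through incomplete rescue. Both arms then share a defect that their ratio conceals.

That requires an altered reference, however, and these parasites carry no tag or switch and receive no supporting drug or solvent. The buffer-only half supplies normal permeability, so expect slower lysis with blocker and a ratio that fairly measures its effect. Take the reciprocal of each half-time and divide treated by untreated, as proposed.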